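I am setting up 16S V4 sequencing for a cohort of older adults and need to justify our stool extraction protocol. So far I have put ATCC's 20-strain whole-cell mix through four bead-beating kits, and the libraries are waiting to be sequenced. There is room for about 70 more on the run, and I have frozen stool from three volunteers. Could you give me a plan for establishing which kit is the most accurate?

Reads from a whole-cell mock reflect the particular cell preparation as well as the kit, and one mock cannot separate the two. With your product, expect Bacillus at roughly five times its nominal 6%, pushing every other share down, even with kits that perform well on other material. Use your spare capacity to test the controls first.

1. Obtain a whole-cell mock from a different supplier, ideally one resembling stool. Have at least duplicate extractions of both mocks from every kit. Add blanks and split samples from each volunteer, without pooling them.

2. Sequence matching DNA standards. These expose errors after extraction, although they cannot tell a poor kit from an unusual cell preparation.

3. Calculate each expected share as cell fraction times 16S copy number, divided by the total of those products. Compute observed-to-expected ratios and Bray-Curtis dissimilarity at genus level.

4. Trace missing genera before blaming a kit. Cutibacterium amplifies poorly with standard V4 primers, and Salmonella may be assigned only to family.

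5. Compare the errors across both mocks, which is the decisive step. Roughly 1.5-fold for DNA and threefold for cells is achievable. A kit that fails both while others pass is suspect. If all four severely distort one mock in the same way and recover the other, report that mock but exclude it from ranking. Do not adjust lysis to fit its label. If everything fails, examine the steps the kits share.

6. Rank on the interpretable mock, cleanliness of blanks and practicality. Check that kit differences within a volunteer are much smaller than differences between volunteers.

The Bacillus excess has no established cause and rests on limited evidence, so test it by qPCR and with a fresh lot if you can. Kits that agree may still share a bias, and success on stool does not validate low-biomass specimens.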